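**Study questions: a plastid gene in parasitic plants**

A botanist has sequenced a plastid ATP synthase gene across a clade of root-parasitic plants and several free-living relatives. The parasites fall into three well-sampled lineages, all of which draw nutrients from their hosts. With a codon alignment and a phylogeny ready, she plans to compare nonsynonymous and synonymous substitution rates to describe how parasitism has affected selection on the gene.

Related parasites need not experience the same selection.

**1. Would significant clade-wide intensification (K > 1) in RELAX exclude relaxation?**

No. All test branches share K, so one lineage can conceal another's relaxation (K < 1).

**2. What else should she run?**

She should test each lineage, with its internal branches, against the same explicitly specified free-living reference, leaving other parasites unlabelled and correcting for multiple tests.

**3. What should she report?**

Matching directions justify the pooled summary, whereas conflicting directions require separate conclusions. Nonsignificant lineages remain unresolved, because splitting sacrifices power.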